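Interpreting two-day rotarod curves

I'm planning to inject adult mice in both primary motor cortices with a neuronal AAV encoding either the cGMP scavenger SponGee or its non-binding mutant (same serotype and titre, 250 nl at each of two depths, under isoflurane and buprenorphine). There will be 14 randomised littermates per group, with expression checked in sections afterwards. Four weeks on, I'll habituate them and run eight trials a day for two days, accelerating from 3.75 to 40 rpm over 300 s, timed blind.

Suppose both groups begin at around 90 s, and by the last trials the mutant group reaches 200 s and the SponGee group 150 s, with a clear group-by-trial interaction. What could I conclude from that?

My first thought is whether surgery, virus or a foreign protein could cost the mice 50 s. Both groups get the same 500 nl per side, the same viral dose and nearly the same protein, and the drugs clear within days against a four-week wait. Damage would have to be much worse with SponGee yet spare initial performance, which seems unlikely.

Could the sponge fill up? Binding is reversible and phosphodiesterases keep clearing cGMP, roughly over seconds to minutes, so it should keep blunting transients. Saturation would shrink the difference rather than create it.

I also wonder about a simple speed limit. The rod gains about 0.12 rpm per second, so both groups start near 15 rpm and finish near 22 and 28 rpm, well short of the 40 rpm ceiling. A deficit confined to higher speeds is possible, but the first trials already push the mice until they fall, and show no difference.

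I would conclude that buffering cGMP in motor cortical neurons impairs rotarod learning, with a gain of 60 s against 110 s, roughly 45% less. That supports a role for cGMP in those neurons in acquiring the skill, though it doesn't say whether it acts in their cell bodies, dendrites or distant terminals.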